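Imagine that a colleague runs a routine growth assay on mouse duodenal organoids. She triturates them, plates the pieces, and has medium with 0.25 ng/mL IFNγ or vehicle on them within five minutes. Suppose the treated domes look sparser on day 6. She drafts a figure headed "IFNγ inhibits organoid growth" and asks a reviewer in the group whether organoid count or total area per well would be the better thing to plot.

Neither plot would support that heading. IFNγ given so soon after mechanical passage can keep mouse small-intestinal fragments from establishing, even though they tolerate this dose later. Missing organoids lower both the count and the total area, whether or not the remaining ones grow more slowly. Switching to mean area would not fully repair the comparison, since the survivors may be an unrepresentative set.

The change that matters comes at plating. She should seed a fresh passage in cytokine-free growth medium, note the fragment number in each dome, and let at least 90 minutes pass before adding IFNγ or vehicle. At 0.25 ng/mL, that pause avoids the drop in viable counts. On day 6 she can use organoids per seeded fragment to confirm comparable establishment, and area per organoid to judge growth.

Her original design suits a question about establishment or acute injury. For a figure about growth, she should repeat the assay with the pause and plot area per organoid.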